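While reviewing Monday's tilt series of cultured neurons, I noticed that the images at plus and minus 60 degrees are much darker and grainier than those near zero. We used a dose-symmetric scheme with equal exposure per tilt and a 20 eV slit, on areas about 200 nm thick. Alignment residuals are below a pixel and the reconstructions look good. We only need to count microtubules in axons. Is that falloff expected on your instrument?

Yes, that falloff is expected on any instrument. At 60 degrees, your 200 nm sample presents a 400 nm path, so more electrons scatter inelastically and are removed by the slit. Roughly half the counts you get at zero tilt would be normal. The dose-symmetric scheme also records those views last, when radiation damage has softened the fine detail.

With subpixel residuals and good reconstructions, you can keep your settings and start counting. Microtubules are easiest to count in cross-section, averaging 10 to 20 nm along the axon. The missing wedge can make their walls look open at the top and bottom, so follow each one lengthwise to confirm it.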